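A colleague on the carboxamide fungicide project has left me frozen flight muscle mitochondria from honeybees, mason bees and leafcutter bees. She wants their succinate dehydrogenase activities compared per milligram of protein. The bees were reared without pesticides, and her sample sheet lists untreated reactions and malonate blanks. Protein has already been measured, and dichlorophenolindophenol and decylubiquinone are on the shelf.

Would added quinone distort this comparison? It would if I were titrating a carboxamide, because competition at the quinone site would raise the IC50. I would then follow succinate:cytochrome c reductase using only native quinone. But these reactions contain no fungicide for quinone to displace, and plentiful acceptor suits a measurement of capacity.

I'll go ahead with the ordinary assay. After preincubating with succinate, I'll follow dichlorophenolindophenol reduction at 600 nm with decylubiquinone present, subtract the malonate blanks and divide the initial rates by the protein added.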